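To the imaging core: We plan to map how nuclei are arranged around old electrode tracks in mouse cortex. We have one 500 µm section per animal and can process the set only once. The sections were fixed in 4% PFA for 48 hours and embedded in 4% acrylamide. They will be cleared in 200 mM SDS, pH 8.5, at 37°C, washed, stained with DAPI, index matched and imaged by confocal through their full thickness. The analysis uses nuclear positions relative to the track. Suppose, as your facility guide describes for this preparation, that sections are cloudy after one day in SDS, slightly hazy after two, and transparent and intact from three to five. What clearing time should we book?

You need nuclear positions through the full 500 µm, and you have only one attempt, so the aim is to clear every section adequately without needless extra exposure. On the guide's description, one day is too short. Two days might work after index matching, but residual haze would tend to hide the deepest nuclei. That leaves the window from three to five days.

The usual worry with longer SDS treatment is loss of the thing you want to label. That would weigh heavily for a scarce antigen or a fluorescent protein. Here you are applying DAPI afterwards to genomic DNA, which is very large and held within fixed, hydrogel-supported nuclei. I would expect it to remain well enough to locate nuclei throughout that window, and your analysis does not depend on absolute brightness.

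The tissue around an old track may contain dense glial scar, which could clear a little more slowly than ordinary cortex. That is a reason to avoid the very start of the window, but not to go beyond it. Any old blood pigment would not be removed reliably by another day of SDS anyway. Tearing at the track is conceivable, although the fixation, embedding and intact appearance through day five make it a modest risk.

Changes in size matter more directly, because you are measuring distances. Hydrogel-embedded sections tend to swell during clearing and shrink back to some degree in the matching medium. Shortening the clearing would not eliminate this, and treating all the sections alike should keep it broadly comparable between animals. The long fixation and section thickness need no further allowance, since the guide already describes this preparation.

Please book four days in SDS at 37°C for the whole set, which leaves a day's margin on either side. Photograph each section before clearing and after index matching so that you can correct distances for overall size change, and wash the SDS out thoroughly before adding DAPI. I am fairly confident this will give you usable nuclear maps at full depth, and I see no need for a separate timing trial.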